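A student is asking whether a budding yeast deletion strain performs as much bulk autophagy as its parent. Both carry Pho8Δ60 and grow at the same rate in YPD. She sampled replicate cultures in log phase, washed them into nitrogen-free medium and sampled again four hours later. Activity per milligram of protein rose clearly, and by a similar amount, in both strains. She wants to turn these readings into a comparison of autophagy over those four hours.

Activated Pho8Δ60 accumulates through autophagy and is thinned out by growth. Writing S for signal above background, F for flux and μ for growth rate gives the simple model dS/dt = F − μS.

In dividing cultures, S approaches F/μ, or F × doubling time / ln 2. That amounts to only about two hours of flux in YPD, which can hide modest induction. A negative result under those conditions calls for a hydroxyurea arrest.

These cells, however, spent the measured interval without nitrogen, and starved cells barely divide. With μ near zero, the equation becomes dS/dt ≈ F, so the increase over time t is approximately F × t. The ordinary calculation is therefore appropriate, and no arrest is needed.

For each culture, subtract starting activity from four-hour activity. Divide the mean mutant increase by the mean parental increase, and report that ratio with its uncertainty across replicates. Because t is shared, the ratio estimates relative average flux. Her similar increases support similar starvation-induced autophagy, within the precision of the measurements.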